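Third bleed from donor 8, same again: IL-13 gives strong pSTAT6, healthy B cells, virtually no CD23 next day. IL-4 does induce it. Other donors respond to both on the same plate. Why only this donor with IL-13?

My best bet is that donor 8 makes a high proportion of IL-13Rα1-LOR1a, a splice isoform with a shortened cytoplasmic tail. It still triggers pSTAT6, but induces CD23 poorly and antagonizes the full-length receptor. IL-13 depends on IL-13Rα1, whereas IL-4 can also use the common gamma chain receptor. Three bleeds and your plate controls make a technical fault unlikely, and the IL-4 result shows that CD23 can be induced and detected.

The link is still tentative in primary cells, so compare the truncated to full-length ratio with several responders by isoform-specific RT-qPCR. Collect RNA when you read CD23, because the ratio shifts in culture.

If the ratio is ordinary, the signal may be fading too soon, through low IL-13Rα1 or faster shutdown. I'd run donor 8 beside a responder with an IL-13 titration, roughly 1 to 100 ng/mL, and an IL-4 control. Measure pSTAT6 within the B-cell gate at 15 minutes and 2, 6 and 24 hours, FCER2 RNA at 6 hours, and CD23 at 24 and 48 hours. Include IgD and CD27, because the next possibility is a different subset balance, with fewer of the naive cells that respond best.

If pSTAT6 fades early, compare surface IL-13Rα1 (staining detects both isoforms) and try replenishing the cytokine. Rescue would suggest IL-13 is being depleted, in which case use purified B cells at lower density. If RNA rises without surface protein, check soluble CD23, since shedding could hide a weaker response.

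I'd sequence IL13RA1 and IL4R only if the defect persists in purified naive cells. Meanwhile, keep donor 8 in the dataset as a reproducible selective low responder, and rank donors on CD23 induction over a time-matched untreated culture, with pSTAT6 secondary.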